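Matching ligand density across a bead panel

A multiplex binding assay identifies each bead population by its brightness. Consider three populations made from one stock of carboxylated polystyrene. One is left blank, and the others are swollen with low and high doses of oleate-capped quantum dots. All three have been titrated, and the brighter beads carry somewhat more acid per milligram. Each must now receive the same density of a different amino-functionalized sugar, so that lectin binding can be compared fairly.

A common density must lie within the reach of every population, and titration cannot establish that reach. Despite being hydrophobic, the dots concentrate at the bead surface. They are thought to occupy carboxyls there while their oleate contributes groups accessible only to protons. The beads richest in titratable acid may therefore couple the least sugar, and a sparse coating could be mistaken for weak lectin recognition. Using the blank population to represent all three invites the same error.

Swelling can remove about two-thirds of coupling capacity. This estimate has a narrow experimental basis and cannot serve as a correction for a particular dot dose. Each population needs its own measurement, made with a reporter that is attached and then released into solution.

Activate replicate 5 mg samples for one hour with excess EDC and sulfo-NHS in MES at pH 5. Carry along samples without EDC and beads swollen in solvent alone. Transfer to phosphate at pH 8 and incubate overnight with the pyridyl disulfide amine N-APPA, confirming that more reporter gives no more signal. After washing away the excess, treat with 4 mM TCEP for 45 minutes. Sediment the beads, rinse twice, and combine the supernatants. The liberated 2-thiopyridone can now be read at 343 nm without optical interference from the particles.

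Capacity (nmol/mg) = 10⁶AV/(εlm)

Here A is the blank-corrected absorbance, V the combined volume in mL, ε is 8,000 M⁻¹cm⁻¹, l the path in cm and m the bead mass in mg.

Set the shared target below the lowest of the three capacities, since bulkier ligands may reach fewer sites than the reporter. Then optimize the sugar input for each population separately, and verify the amount attached before attributing differences in signal to the lectin's preferences.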